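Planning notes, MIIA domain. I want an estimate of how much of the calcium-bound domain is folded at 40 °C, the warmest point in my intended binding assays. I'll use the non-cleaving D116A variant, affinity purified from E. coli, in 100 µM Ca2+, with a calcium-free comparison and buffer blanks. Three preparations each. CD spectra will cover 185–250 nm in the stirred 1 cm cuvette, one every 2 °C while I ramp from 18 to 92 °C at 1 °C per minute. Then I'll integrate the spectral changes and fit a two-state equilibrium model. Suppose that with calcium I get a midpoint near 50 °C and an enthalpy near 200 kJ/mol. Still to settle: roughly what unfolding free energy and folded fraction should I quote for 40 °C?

Let's start with what CD sees, which is the backbone conformation of protein still in the beam. Aggregation could also remove signal and mimic a melt. However, a 1 cm cell implies roughly micromolar protein, which disfavours aggregation, and a small domain usually equilibrates quickly relative to 1 °C per minute. To spoil our estimate, aggregation would have to compete within the transition itself. Damage near 90 °C would matter little. We can check by cooling from about 60 °C and looking for recovery.

Could something hide the signal? Water and any chloride absorb strongly near 185 nm over this path, so we integrate only where detector voltage stays acceptable throughout the ramp. The 205–240 nm region is enough. If calcium were stabilizing nothing, we would see the same curve in the calcium-free sample.

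Now we take ΔG = ΔH(1 − T/Tm), giving 200 × (1 − 313/323), or 6.2 kJ/mol. With RT at 2.6 kJ/mol, the unfolded-to-folded ratio is about 0.09, so 91–92% is folded. What about the neglected heat capacity change? A rough 4–8 kJ/mol/K subtracts only 0.6–1.3 kJ/mol over these ten degrees, leaving 87–89% folded.

We should quote an unfolding free energy of roughly 5–6 kJ/mol and about 90% folded at 40 °C. Because binding and folding are coupled, we specify that these values apply to D116A in this buffer at 100 µM calcium.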